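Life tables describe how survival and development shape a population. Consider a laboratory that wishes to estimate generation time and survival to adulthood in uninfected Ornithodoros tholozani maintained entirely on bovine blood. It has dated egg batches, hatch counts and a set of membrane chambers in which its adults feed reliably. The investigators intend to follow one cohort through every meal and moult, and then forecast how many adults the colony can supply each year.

Every later entry in the table depends on the larval meal. A brief membrane feed seems reasonable for a naturally fast feeder, but the larvae are apparently too small to use it. The resulting table would mistake a failure of husbandry for poor viability. Larvae should therefore be fed by overnight immersion, during which they can engorge while lying in the blood. Roughly nine in ten can be expected to survive.

Hatchlings are first stored in darkness at 25°C and 80% relative humidity until they are 14–32 days old. Five are then transferred into 100 µL of heparinized bovine blood at the bottom of a 1.5 mL conical microcentrifuge tube. The blood should be seven days old or less and negative for Borrelia by PCR. After a night in a 35°C water bath, the blood is withdrawn, and the larvae are washed three times in phosphate-buffered saline and dried on tissue. Each engorged larva returns to the storage conditions in an individual tube, whose two lid holes are covered on the inside with breathable tape. Unfed survivors are offered blood again after one week.

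Three proportions enter the records. Engorgement is the number fed divided by the number exposed, mortality is the number dead divided by the number exposed, and moulting success is the number moulted divided by the number fed. Because the immersion period has not been optimized, a few timed tubes should produce nymphs before a full cohort is started.

Nymphs and adults feed through Parafilm for an hour, in same-stage groups of five, over 1.5 mL of blood at 37°C. The tick-facing surface carries lipids extracted from acaricide-free dog hair with 2:1 chloroform and methanol, with the solvent fully evaporated and the donor kept constant. For first-stage nymphs, the film is perforated with a 23-gauge needle.

Planners should allow about a year per generation, give or take several months. The finished table describes this rearing system and should not be assumed to represent wild ticks.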